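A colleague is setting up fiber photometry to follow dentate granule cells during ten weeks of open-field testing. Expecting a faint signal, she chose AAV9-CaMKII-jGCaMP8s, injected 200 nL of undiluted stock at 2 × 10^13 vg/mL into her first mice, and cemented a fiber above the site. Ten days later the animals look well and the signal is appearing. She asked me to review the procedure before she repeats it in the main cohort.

I would change the indicator and dose before she injects again. Choosing for sensitivity overlooks that strong expression of jGCaMP8s or GCaMP6s in granule cells can cause generalized seizures, which with jGCaMP8s can be fatal. Health at ten days says little. Seizures typically cluster six to eight weeks after injection, and may begin at two to four weeks with an implanted fiber.

She should switch to GCaMP6f, which rarely does this, and accept losing some small events. She should then pilot dilutions for all ten weeks, with fibers in place, and keep the lowest dose that gives a usable signal. The evidence is limited, so even GCaMP6f needs checking with 24–48 hours of EEG, EMG and video weekly, alongside GFP controls.

The mice already injected need that monitoring now. Their photometry should also be screened for huge events that build slowly, rise sharply, plateau and decline, although short sessions can miss seizures. Any affected animals should be reported and analyzed separately.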